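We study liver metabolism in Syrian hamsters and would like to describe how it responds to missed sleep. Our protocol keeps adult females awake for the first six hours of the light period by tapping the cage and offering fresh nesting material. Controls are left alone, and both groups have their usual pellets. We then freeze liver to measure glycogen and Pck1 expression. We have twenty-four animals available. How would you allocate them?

Hold off allocating them until you know what the procedure does to feeding and weight. Mice on this schedule can drop roughly 5% of their weight with food available, and both your readouts respond strongly to fasting. Findings in mice are mixed across laboratories and may not carry over, so check your hamsters.

Weigh each animal at the planned collection hour on two ordinary days, then after a practice session, and calculate the change from its own average. Measure consumption in both groups, accounting for spilled, hoarded and pouched food.

If the wakeful hamsters eat more, cap them at control intake or remove food from both groups. They could be in deficit despite the larger meals, so the weights still matter.

If they get lighter, pair-feeding will not reproduce their deficit. Use three groups: fed sleepers, fed deprived animals, and sleepers fasted over those six hours. Pilot the restriction to give similar weight loss, and record sleep, as hunger may disturb it. This matching is reasoned but unvalidated.

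Collect livers at one circadian time without refeeding. Any change that fasting reproduces may be metabolic.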